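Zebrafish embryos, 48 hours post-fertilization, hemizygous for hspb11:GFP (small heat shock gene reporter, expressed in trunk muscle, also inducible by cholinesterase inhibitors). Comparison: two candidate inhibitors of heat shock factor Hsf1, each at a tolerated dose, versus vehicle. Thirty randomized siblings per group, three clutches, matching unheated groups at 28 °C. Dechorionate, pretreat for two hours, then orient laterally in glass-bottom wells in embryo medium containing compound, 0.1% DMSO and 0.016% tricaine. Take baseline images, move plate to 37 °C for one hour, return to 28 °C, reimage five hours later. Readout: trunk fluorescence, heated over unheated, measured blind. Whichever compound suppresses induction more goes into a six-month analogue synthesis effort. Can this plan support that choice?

I need lower GFP induction to mean stronger Hsf1 inhibition. That requires a reliable measurement, a reporter that responds to heat under these conditions, and a response that runs through Hsf1.

The measurement looks sound. Randomized siblings, three clutches and blind scoring cover variation and bias, and hemizygosity fixes copy number. Baseline images and unheated groups account for compound fluorescence and basal expression. Five hours is enough for GFP to mature.

What tells me that the response runs through Hsf1? So far, mainly the name "heat shock gene". Induction by cholinesterase inhibitors suggests that this promoter also responds to excessive muscle activity and the accompanying calcium load or damage. Warming could therefore induce it through Hsf1 directly, through muscle stress, or both.

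That makes the tricaine matter. As written, it stays in the wells during heating, suppressing nerve-driven contraction. If heat induction depends on that activity, even vehicle embryos may show little response, leaving me ranking noise. I could wash it out, but then a compound that merely quiets muscle could win. If induction persists under tricaine, nerve-driven activity becomes an unlikely explanation, but heat could still disturb calcium handling within the muscle itself. Neither outcome establishes Hsf1 dependence.

Do the controls catch this? The unheated groups cannot reveal an effect on a pathway engaged only during heating. A tolerated dose doesn't exclude altered muscle physiology either. The ranking could be reproducible and still send six months of chemistry after the wrong activity.

I need a readout tied more directly to Hsf1. Endogenous hsp70 is a direct target, and measuring its RNA immediately after heating removes both the need for anaesthesia and any dependence on GFP translation.

I would not choose on this reporter alone. I would keep the doses, clutches and unheated groups, heat without tricaine, and rank the compounds by hsp70 induction using qPCR. Before committing to synthesis, I would confirm that the winner spares an unrelated inducible transcript, so that I am not optimizing a general transcription inhibitor.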